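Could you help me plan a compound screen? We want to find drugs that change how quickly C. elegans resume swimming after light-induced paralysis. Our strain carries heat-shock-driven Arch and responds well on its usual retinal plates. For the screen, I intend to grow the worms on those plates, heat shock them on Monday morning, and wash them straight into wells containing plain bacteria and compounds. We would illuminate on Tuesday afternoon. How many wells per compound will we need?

Move the wash to Tuesday morning, or you will have essentially no paralysis from which to time recovery. Free retinal seems to dwindle within about 6 hours, whereas Arch takes about 12 to become fully effective. Keep the induced worms dark on food containing 500 µM retinal for 24 hours, then dispense them. Once loaded, Arch should work for at least another day. Evidence for these timings is limited, so pilot the wells with continuous-retinal and never-retinal controls. Use the well-to-well variation in recovery time under the corrected schedule to set your replicate number.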